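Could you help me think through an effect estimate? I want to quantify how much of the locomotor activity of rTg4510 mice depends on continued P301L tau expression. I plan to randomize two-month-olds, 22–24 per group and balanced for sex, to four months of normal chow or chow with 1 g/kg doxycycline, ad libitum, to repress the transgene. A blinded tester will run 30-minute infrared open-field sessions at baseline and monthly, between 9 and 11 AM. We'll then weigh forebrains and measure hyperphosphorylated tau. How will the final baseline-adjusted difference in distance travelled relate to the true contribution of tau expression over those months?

If this estimate proved wrong despite lower tau and preserved forebrains, the likeliest unseen cause would be doxycycline acting by another route. The dose is high, roughly 100–150 mg/kg daily, and could alter gut flora, inflammation or effects of the tetracycline transactivator itself. To mislead seriously, however, these changes would have to rival the hyperactivity of rTg4510 mice, which can reach several times normal distances. Chronic doxycycline is generally well tolerated, and transactivator effects alone are much milder, so a large contribution is unlikely. Transactivator-only littermates on both diets would bound it.

Another candidate is the transgene insertion damage, including disruption of Fgf14. This complicates comparisons with wild-type mice, but both randomized arms carry it, so it cannot create their difference.

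Finally, repression is incomplete, and existing tau can continue seeding pathology. This matters most when treatment starts late. At two months, before substantial tangles and neuronal loss, it should cost only a modest part of the effect.

The baseline-adjusted difference should therefore be a reasonable, probably slightly conservative, estimate of the contribution of continued tau expression in this line. Untreated mice should become increasingly hyperactive, while treated mice stay much nearer baseline.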